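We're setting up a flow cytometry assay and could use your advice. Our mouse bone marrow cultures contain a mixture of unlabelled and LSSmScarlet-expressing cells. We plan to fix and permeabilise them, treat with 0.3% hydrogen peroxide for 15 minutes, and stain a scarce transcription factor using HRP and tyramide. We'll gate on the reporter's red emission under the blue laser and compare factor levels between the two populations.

Redesign the stain without the peroxide treatment. That exposure can switch off LSSmScarlet completely, dropping labelled cells into your negative gate. Even partial quenching would leave a positive gate skewed towards high expressers.

1. Try a bright far-red conjugated secondary first. If it resolves the factor, you need no peroxide at all.
2. If amplification is necessary, pilot it with no peroxidase block. Include a tube given tyramide without HRP conjugate, since myeloid cells can have substantial peroxidase activity.
3. Keep the reaction short. Tyramide buffer typically holds 0.0015–0.003% peroxide, and whether the reporter tolerates that is unsettled.
4. If background makes blocking unavoidable, gate with an antibody validated against LSSmScarlet instead. Choose a different host species from your other primary, and confirm that its epitope survives.
5. Run aliquots of one fixed sample before staining, after full staining and after buffer alone, at identical detector settings. Compare background-subtracted red intensity and the percentage of positive cells, watching the dim end. The exact loss in fixed cells is not established, so do this before committing your cultures.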